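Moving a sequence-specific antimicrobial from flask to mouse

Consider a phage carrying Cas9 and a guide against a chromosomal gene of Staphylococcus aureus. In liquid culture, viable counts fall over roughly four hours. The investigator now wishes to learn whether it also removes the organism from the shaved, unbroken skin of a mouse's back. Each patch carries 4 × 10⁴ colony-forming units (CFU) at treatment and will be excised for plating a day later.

A fall in viable count depends on work done by the bacterium itself, which must make Cas9 and guide RNA from the injected DNA. Killing therefore takes hours, yet a small volume of buffer evaporates from skin in about 15 minutes. Drying probably suppresses expression, so a sound construct can appear inert even at a multiplicity of infection (MOI) of 500.

The remedy is a hydrogel vehicle. Select a sterile one that neither inactivates the phage nor harms the strain. The dose equals MOI × CFU, which here is 2 × 10⁷ particles at an MOI of 500. Blend 10 µL of stock at 2 × 10⁹ particles/mL into about 40 µL of gel, coat the patch, and leave it wet. A pilot should establish that moisture outlasts the four hours needed in culture.

Killing is the mean log₁₀ CFU with non-targeting phage minus that with targeting phage, both in gel. Support for this practice is narrow, and improved retention may contribute. Parallel groups in buffer reveal whether the vehicle matters.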